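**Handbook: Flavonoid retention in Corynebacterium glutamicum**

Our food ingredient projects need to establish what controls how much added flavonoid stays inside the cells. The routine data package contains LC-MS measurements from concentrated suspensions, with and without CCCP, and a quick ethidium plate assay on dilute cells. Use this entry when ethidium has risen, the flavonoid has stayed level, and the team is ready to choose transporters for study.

The CCCP was validated with a different substrate at a different cell density. Either difference might conceal proton-driven export, so the null does not implicate ATP-driven pumps. The evidence is slim and mycobacterial, so verify the controls here.

1. Match assay conditions, but retain all transporter families, because a repeated null still excludes none.
2. Deplete candidates by CRISPR interference, including a non-targeting guide to reveal nonspecific effects.
3. Fix half of each culture for one hour in paraformaldehyde (4% for LC-MS, 2% for ethidium) to stop transport.
4. Validate fixation. CCCP should increase ethidium only in live cells, and a known wall defect should increase it in both.
5. Divide depleted by undepleted flavonoid accumulation separately for each half, because fixation moves the baseline. A live-only increase suggests export, while a shared increase suggests altered permeability.
6. Restore guide-resistant active or inactive protein at similar levels, with any operon partner. Reversal by active protein alone shows that activity matters.

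Do not trust the fixed comparison if the flavonoid's uptake or breakdown depends on metabolism.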